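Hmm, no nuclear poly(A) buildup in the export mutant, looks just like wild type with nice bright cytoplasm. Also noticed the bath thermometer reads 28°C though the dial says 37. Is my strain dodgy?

Your strain is probably fine. Most temperature-sensitive export mutants still export at 28°C, so wild-type staining is what you'd expect.

1. Check the bath with a second thermometer, and adjust or swap it until the water really holds 37°C.
2. Grow cells at 25°C to early log phase, then shift quickly by adding an equal volume of 49°C medium.
3. Sample at 0, 30 and 60 minutes alongside wild type. Add formaldehyde while the culture is still warm, since the block can reverse on cooling.
4. Meanwhile, streak both strains at 25°C and a verified 37°C.

If the mutant grows well at 37°C, go back to the frozen stock and confirm the allele.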